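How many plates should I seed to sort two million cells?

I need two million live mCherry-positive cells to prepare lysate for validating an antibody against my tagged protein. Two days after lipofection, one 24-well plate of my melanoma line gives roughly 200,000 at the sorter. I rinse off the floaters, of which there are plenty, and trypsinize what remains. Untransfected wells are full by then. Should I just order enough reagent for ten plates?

Ten plates is correct at your current yield, but try raising that yield before ordering. Those floaters may reflect lipofection-induced apoptosis, which scaling up simply repeats. Blocking caspases can increase both the number of survivors and the share that express.

Add 1 µL of 50 mM Q-VD-OPh in DMSO to each 500 µL of complete medium, giving 100 µM. Wait 20 minutes, add your complexes, and **leave the inhibitor in until your 48-hour harvest**, replacing it if you feed.

The benefit isn't established for every line, so first run triplicates against 0.2% DMSO, with untransfected wells alongside. Try 10 and 30 µM too, and keep the lowest dose that works fully. This time, save the floaters and combine them with the attached cells before viability staining. Multiply total cells by the viable fraction and by the red fraction among viable cells to get yield per well.

Then plates needed = 2,000,000 ÷ (24 × yield per well × fractional sort recovery), rounded up.

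This suits antibody validation, provided you aren't detecting a caspase-dependent product.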